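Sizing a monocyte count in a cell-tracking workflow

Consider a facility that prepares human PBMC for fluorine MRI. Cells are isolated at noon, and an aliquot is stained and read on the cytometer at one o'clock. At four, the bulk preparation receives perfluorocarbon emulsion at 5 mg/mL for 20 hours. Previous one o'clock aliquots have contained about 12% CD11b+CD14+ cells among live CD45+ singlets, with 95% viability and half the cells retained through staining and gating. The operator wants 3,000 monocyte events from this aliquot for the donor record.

Monocyte counts need a large extra allowance when PBMC are measured after a night in perfluorocarbon emulsion. The CD11b+CD14+ fraction can then fall to roughly a tenth of that in matched unlabeled cultures, possibly because the cells stick to the flask or internalize CD14. Here, however, the aliquot is read three hours before any emulsion is added. Labeling cannot have affected it, and the ordinary calculation applies.

Begin with the frequency seen in comparable samples. Earlier aliquots were taken at the same stage and handled in the same way, so 12% is a suitable estimate.

Divide the desired count by this fraction to obtain the live events required. In this case, 3,000 / 0.12 gives 25,000. Donors vary, so add a routine margin. Doubling to 50,000 events covers a donor with as few as 6% monocytes, and the facility's records will show whether a wider margin is warranted.

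Convert events into cells by dividing by viability and by the fraction retained during processing. The result is 50,000 / (0.95 × 0.50), or about 105,000 cells. Round this up to an amount that is convenient to pellet and wash.

At the instrument, gate on live CD45+ singlets, identify the CD11b+CD14+ population, and stop when it holds 3,000 events. The relative counting error is approximately one divided by the square root of the count, which is a little under 2%. Report the percentage, and multiply the fraction by the total live leukocyte count if an absolute number is wanted.

Enter the result in the donor record as the composition of the starting material. It should not be quoted as the composition of the next day's labeled harvest, which would need its own measurement. For the aliquot in question, no labeling correction or paired pilot is required.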